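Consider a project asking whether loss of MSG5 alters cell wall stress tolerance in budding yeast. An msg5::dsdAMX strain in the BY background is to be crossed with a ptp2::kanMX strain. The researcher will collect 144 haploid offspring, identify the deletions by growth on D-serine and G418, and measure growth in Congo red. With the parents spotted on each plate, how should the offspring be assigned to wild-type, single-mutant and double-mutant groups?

**Assigning genotypes in a two-marker cross**

Growth on a selective plate is an indirect report of genotype, and markers differ in how faithfully they give it. G418 scoring is reasonable for kanMX. With dsdAMX, expect more mistakes, at about one offspring in ten and perhaps as many as one in five. This guidance derives from a single cross involving MSG5, so the decision to trust a set of plates should rest on a direct test.

It is tempting to accept the calls when the parents behave and half the offspring grow. However, neither parent is a double mutant or a wild type, and equal numbers of false positives and false negatives leave the ratio untouched. Misplaced strains then pull the group means together. With balanced alleles and random symmetric errors, 10% misclassification removes about 20% of the apparent MSG5 effect.

Begin with the stocks that will be grown in Congo red. Choose 20 that are positive on D-serine and 20 that are negative, making half of each set G418-resistant, and include both parents. Test all of them for both alleles by PCR. The first format to try is a colony reaction containing a flanking primer, a cassette primer and a native-gene primer, arranged to yield a distinct product size from each allele.

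Repeat any discordant test. A confirmed mismatch, even one, calls for typing all 144 offspring and reviewing the medium. If n offspring show no mismatch, the error rate lies below about 3/n with 95% confidence. For 40 offspring this is 7.5%. Accept the plate calls if the question can bear that much error, and enlarge the sample if it cannot.

Finally, record the plate and PCR results separately. Assign the four groups using the molecular result wherever the two differ, and leave unresolved offspring out of the comparison.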